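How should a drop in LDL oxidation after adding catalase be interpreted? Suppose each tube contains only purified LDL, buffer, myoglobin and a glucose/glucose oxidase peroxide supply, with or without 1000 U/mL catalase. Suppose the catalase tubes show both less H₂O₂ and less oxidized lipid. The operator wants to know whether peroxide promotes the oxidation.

Start by checking what is in the tube. A fall in solution peroxide can mislead when living cells are present. Human monocyte-derived dendritic cells given this catalase dose for a week and matured with LPS show a higher internal oxidant signal even as medium H₂O₂ declines, so explaining their behavior takes readings of both compartments.

This mixture has no cells. Nothing in it can mount a cellular response, and sampling the solution covers the place where the reaction occurs. The ordinary controls are sufficient.

Run active catalase, inactivated catalase and buffer alone with one LDL batch, matching time and temperature. Include a tube without glucose oxidase to establish background oxidation. Measure peroxide against standards, with blanks and a spike recovery check for interference from the mixture, and measure lipid oxidation at the same time points.

If active catalase lowers both readings and the inactivated enzyme does not, conclude that H₂O₂ promotes LDL oxidation in this mixture.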